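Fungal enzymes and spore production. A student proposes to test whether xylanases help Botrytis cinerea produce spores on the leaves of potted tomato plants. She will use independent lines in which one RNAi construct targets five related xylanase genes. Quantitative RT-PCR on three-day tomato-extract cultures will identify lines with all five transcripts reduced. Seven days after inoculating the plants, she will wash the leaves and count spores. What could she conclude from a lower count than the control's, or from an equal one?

A quick reading would label either count as the result of silencing five genes, and that label could be false. In B. cinerea, a construct that silences five xylanase genes in tomato-extract culture silences just three in tomato leaves. The remaining two exceed wild-type expression. Such overexpressed relatives could cause a difference or mask one, so the essential step is to measure every target in the leaves when the spores are counted.

1. Begin with one or two lines and a control, grown both in extract and on plants, with at least three biological replicates. Ideally the control has an empty vector at the same locus, which separates insertion effects from RNAi effects.
2. Harvest on day seven. Add an earlier harvest, such as day three, because colonization precedes sporulation.
3. Run quantitative RT-PCR for each target. Put primers outside the construct's fragments to avoid counting its RNA, and use stable, fungus-specific reference genes because the samples also contain plant RNA.
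4. Calculate ΔCq as the target's quantification cycle minus the mean reference cycle. Subtract the control's ΔCq for the same condition and day to obtain ΔΔCq.
5. With amplification efficiencies near 100%, calculate relative expression as 2^(−ΔΔCq). A ΔΔCq of 2 means one quarter of the control level, whereas −1 means double. List all five values, since an average can hide overexpression.

If knockdown holds, the student should confirm it in her final lines and require independent lines to agree on spore production. She should also assay xylanase activity where feasible, because in this fungus more than half can remain with all five transcripts reduced.

If a gene escapes, she can neither attribute a lower count to the silenced genes alone nor take an equal count to mean that the family is dispensable. Screening further lines has no established benefit. Although success is not guaranteed, her next move is to try another RNAi fragment or a deletion and measure all five targets again.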